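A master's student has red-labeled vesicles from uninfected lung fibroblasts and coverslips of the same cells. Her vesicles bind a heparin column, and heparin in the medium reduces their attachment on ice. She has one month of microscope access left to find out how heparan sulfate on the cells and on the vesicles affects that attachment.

She should digest heparan sulfate (HS) from each surface separately and be ready to measure a several-fold rise.

**1. How should she set the microscope, and why?**

She should calibrate on a digested coverslip, aiming for linearity from a tenth of control to fivefold. Either digestion can boost fibroblast binding around 2- to 2.5-fold, which could saturate settings optimized on controls.

**2. What does she do at the bench?**

Cells receive 1.2 milliunits/mL heparinase I plus 0.6 of heparinase III for one hour at 37°C. Vesicles receive half as much overnight at room temperature, followed by size exclusion. She confirms removal, binds equal particle numbers at 4°C, and compares fluorescence per nucleus with paired mocks as exp(mean(ln(treated/mock))).

**3. Would a rise contradict her heparin data?**

It would not. Heparin is more sulfated, binds more promiscuously, and may clump vesicles, so it can inhibit while native HS acts as a barrier. Because the evidence is slim and differs between groups, she must establish the direction through independent repeats.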